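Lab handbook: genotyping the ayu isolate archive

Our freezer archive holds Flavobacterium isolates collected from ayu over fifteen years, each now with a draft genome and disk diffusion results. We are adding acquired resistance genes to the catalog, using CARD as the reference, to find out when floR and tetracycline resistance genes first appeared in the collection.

1. Run `rgi main --include_loose` on every genome. Tight bitscore cutoffs can relegate an almost identical, full-length floR to the normally hidden Loose tier, erasing years of carriage.
2. Select by similarity and coverage, because tier labels can mislead. Start with 80% protein identity or better and 80–120% of reference length, mostly aligned. These bounds lack validation, so test a known carrier if available.
3. Get a second opinion from ResFinder for each assembly, keeping imperfect matches so that variants survive. Resolve differences by direct alignment before cataloging any gene as "not detected".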